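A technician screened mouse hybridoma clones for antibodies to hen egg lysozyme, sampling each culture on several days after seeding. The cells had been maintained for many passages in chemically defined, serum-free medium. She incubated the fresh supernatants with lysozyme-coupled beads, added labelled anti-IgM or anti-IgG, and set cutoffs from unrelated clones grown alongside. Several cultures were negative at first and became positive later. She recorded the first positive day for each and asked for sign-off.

A hasty review would wrongly blame those early negatives on complement and demand a repeat. That concern belongs to unheated serum, where complement can depress bead signals severalfold and hide weak antibody. There, one would try 56°C for 30 minutes and check against untreated aliquots, because results differ among labs. Her cultures contain no serum to supply active complement, so heating would only add handling and risk to IgM. Her matched negatives are appropriate, and the dates can be approved as the first days antibody was detected.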